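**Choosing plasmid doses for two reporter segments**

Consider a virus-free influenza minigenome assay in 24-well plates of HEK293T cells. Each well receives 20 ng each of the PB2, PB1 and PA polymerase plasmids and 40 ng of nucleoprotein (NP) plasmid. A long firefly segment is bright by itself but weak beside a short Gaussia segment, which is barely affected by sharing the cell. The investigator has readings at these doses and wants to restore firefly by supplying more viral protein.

Begin by raising polymerase and NP in proportion. Polymerase alone can reduce expression, especially of the long reporter, while making the normalised balance look better. Extra NP may do nothing at baseline and still be needed once polymerase increases.

1. Prepare four mixes. For a threefold increase, use 20 ng of each subunit with 40 ng NP, 20 with 120, 60 with 40, and 60 with 120. Bring all wells to the same total DNA with empty vector.
2. Test every mix in replicate with firefly alone, Gaussia alone and both together. Ideally, include a control expressed independently of the viral polymerase.
3. Divide each raw signal by the corresponding signal from the baseline mix. This measures the change in output.
4. For each mix, calculate R = (F together / G together) / (F alone / G alone), where F is firefly and G is Gaussia. A value below one means that competition favours Gaussia.
5. If R rises, examine all four readings. A fall in firefly alone can raise R without any benefit to the shared wells. Report rescue only when raw firefly increases in wells containing both segments.
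6. Base numerical expectations on repeated pilots at these doses. A fold change in R does not give the fold change in light, and R becomes unreliable as firefly approaches background.

Low readings with extra polymerase are not sufficient grounds for repeating a transfection. Judge technical success from parallel baseline wells, replicate agreement and the independent control. The Gaussia segment is unsuitable for this purpose because it competes and responds to the doses.

Long templates may be especially sensitive to a relative shortage of NP, but this is unproven and host factors may contribute. The pattern comes from one system, so the pilot must establish whether it holds for the plasmid proportions, reporters and cells in use.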